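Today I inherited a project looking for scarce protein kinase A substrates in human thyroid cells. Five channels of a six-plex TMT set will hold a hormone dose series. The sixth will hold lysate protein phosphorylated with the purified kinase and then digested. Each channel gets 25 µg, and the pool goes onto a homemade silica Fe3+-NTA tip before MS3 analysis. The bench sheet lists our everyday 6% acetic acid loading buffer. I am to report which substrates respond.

The carrier channel only helps if the peptides stay on the tip. These will be labeled before loading, and TMT phosphopeptides can wash straight through in a buffer that suits unlabeled ones. Carrier and samples would drain away together, preserving their ratios while my weakest reporters sank into noise. TiO2 has the same weakness.

I will equilibrate and load in 0.5% acetic acid in water, at about pH 3. Stringency comes after binding, from 1% trifluoroacetic acid in 80% acetonitrile. Then I will rinse with loading buffer, elute with 200 mM ammonium dihydrogen phosphate and desalt.

I cannot predict the gain, so I will first try both buffers on a spare labeled pool. Drying, desalting and mildly re-enriching the flow-through and washes gives a second peak area, F, to set beside the first, E. I will read E/(E+F) as a generous estimate of recovery.

In the real run, I will discard peptides with noise-level sample reporters or carrier-to-sample ratios of 100 or more.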